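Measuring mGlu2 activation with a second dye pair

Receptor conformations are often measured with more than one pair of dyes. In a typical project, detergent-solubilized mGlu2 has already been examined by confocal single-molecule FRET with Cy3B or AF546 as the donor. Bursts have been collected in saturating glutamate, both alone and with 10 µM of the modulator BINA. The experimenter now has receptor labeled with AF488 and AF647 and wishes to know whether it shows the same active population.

The essential adjustment is to lower BINA to 1 µM. Although 10 µM works with excitation near 532 nm, the compound raises the fluorescent background at 488 nm. It is in such excess over receptor that weak emission can obscure bursts. With saturating glutamate, 1 µM is reported to preserve distinguishable bursts and full reorientation of the Venus flytrap domains.

1. Dilute the BINA stock tenfold, so that the usual addition delivers the usual amount of solvent.

2. Prepare 30 to 100 pM receptor with 10 mM glutamate and 1 µM BINA. A suitable medium is buffered saline at pH 7.4 containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN.

3. Measure protein-free blanks with and without ligand at the working laser power. Their rates must lie well below the burst-search threshold, which is roughly the reciprocal of the maximum interphoton time. For 0.16 ms, this is about 6 kHz.

4. Correct each channel in each ligand condition separately, using corrected counts = raw counts − background rate × burst duration. Residual donor-channel background lowers apparent FRET and raises stoichiometry. Correction cannot replace the dose reduction, because bursts lost in noise stay lost.

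5. Verify saturation by comparing active fractions at 1 and 10 µM on a green-excited reorientation sensor. Domain closure is an unsuitable test, because saturating glutamate already closes most domains and BINA adds no significant closure.

6. Compare the dye pairs by state populations, since their raw efficiencies need not match, and report the dose used with each.

BINA's background is known from a qualitative observation on one setup, without a reported size, spectrum or physical source. Treat 1 µM as a working value to be checked by steps 3 and 5, and retest saturation whenever the detergent, agonist or receptor variant changes. If no dose is both saturating and dim enough, use a redder donor. Other ligands need no reduction if their blanks are clean.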